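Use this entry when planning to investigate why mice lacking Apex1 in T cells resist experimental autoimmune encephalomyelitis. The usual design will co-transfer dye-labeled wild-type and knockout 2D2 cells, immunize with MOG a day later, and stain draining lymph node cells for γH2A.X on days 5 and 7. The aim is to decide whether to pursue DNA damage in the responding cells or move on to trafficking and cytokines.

1. Measure abasic sites on day 4 with an aldehyde-reactive probe, after sorting by genotype and division. Knockouts accumulate these lesions while showing less γH2A.X than healthy proliferating cells, which stain strongly.
2. Add annexin V and cleaved caspase-3, because dim staining doesn't show that cells are surviving.
3. Check which genotype has more γH2A.X in each host, overall and matched for division and DNA content, as laboratories get different answers.
4. Pursue DNA damage if abasic sites are elevated, however weak the stain, since the probe measures the lesions themselves.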